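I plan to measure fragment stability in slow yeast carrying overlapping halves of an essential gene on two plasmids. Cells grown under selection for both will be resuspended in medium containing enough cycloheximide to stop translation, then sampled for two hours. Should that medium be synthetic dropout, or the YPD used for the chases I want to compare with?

Taking a burdened strain off selection does resemble a known trap, in which fitter cells replace the intended ones. Edited cells can dwindle after polyethylenimine delivery, for example, probably because less poisoned neighbours outgrow them. With strains like yours, overnight growth in rich medium can bring back full-length protein, probably from a recombined gene, and soften the phenotype.

But replacement needs multiplication, and your cycloheximide stops growth from the moment the medium changes. Even a newly rebuilt gene couldn't be translated.

Use YPD, so that the conditions match your other chases. Take the zero sample on resuspension, collect equal culture volumes over the two hours, and quantify each fragment against its starting signal in the ordinary way.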